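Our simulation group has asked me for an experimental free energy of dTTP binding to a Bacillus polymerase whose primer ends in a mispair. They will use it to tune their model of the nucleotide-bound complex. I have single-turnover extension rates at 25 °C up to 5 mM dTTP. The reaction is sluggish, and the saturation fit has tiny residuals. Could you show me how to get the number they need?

Most people would put the fitted midpoint into ΔG° = RT ln(Kd/1 M). However, that midpoint can be roughly four to ten or more times the net Kd, even when nucleotide leaves much faster than it reacts. Your colleagues would inherit an error of around 1 to 1.5 kcal/mol. Weak binding of an additional, rate-enhancing nucleotide is one possible cause, and small residuals cannot exclude it. Its generality is unknown, so check your enzyme.

Attach a fingers-domain reporter that leaves activity and fidelity intact. With dideoxy-primed DNA in excess, titrate dTTP upward from far below the midpoint, correcting for dilution and inner-filter effects.

Then collect stopped-flow traces with dideoxy and normal primers at fixed free magnesium, and measure release with a trap. Fit these globally with matched quench data, allowing the primers to differ and adding an activated pathway only if required.

From the initial dissociation constant and the closing and opening rates, calculate net Kd = Kground/(1 + kclose/kopen). Convert the value for the primer being simulated, and tell your colleagues that it includes closure.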